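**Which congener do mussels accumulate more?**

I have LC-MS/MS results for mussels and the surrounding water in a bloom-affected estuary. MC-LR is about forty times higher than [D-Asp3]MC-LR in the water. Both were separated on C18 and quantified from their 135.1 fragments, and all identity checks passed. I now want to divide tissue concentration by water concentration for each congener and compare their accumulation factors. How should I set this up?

**Best answer**

That fortyfold MC-LR excess stands out. Accompanying isomers lacking an Adda backbone methyl can coelute with [D-Asp3]MC-LR, share 135.1 and pass identity checks. Their contribution may differ between tissue and water, so it need not cancel in your ratio.

Remeasure both sample types on 981.5 → 539.3, qualifying on 375.2 and confirming separation from [Dha7]MC-LR, which shares 539.3. Their abundance is uncertain, so look for the isomers at the 14 Da shifted counterparts, 553.3 and 361.2, plus 585.3. Then calculate the minor congener's accumulation factor from the 539.3 concentrations.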